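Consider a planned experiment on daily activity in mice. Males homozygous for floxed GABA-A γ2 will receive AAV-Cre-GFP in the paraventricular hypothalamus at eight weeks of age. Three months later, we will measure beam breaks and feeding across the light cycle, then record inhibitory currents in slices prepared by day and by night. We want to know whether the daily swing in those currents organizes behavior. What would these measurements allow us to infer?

Begin with what generates each measurement. As a simplification, write the nucleus's output as N × r(t), where N is neuron number and r(t) is mean output per living neuron at time t. Behavior depends on the product, whereas recordings sample only the cells behind r(t).

Assigning a behavioral change to r(t) therefore requires unchanged N. Adult γ2 deletion violates that condition in this nucleus, causing apoptosis by eight weeks and visible tissue loss by twelve. Both terms change, and behavior cannot reveal which is responsible.

It follows that N needs its own measurement. Count Nissl-stained neurons and stain for cleaved caspase-3 alongside physiology and at the endpoint, requiring both to match injected controls.

Next, we need to remove the daily variation while retaining γ2. Adding a Cre-activated, constitutive Rosa26 copy and injecting at 8–10 weeks flattens the current rhythm, without cleaved caspase-3 at 14–15 weeks.

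Finally, γ2 expression has both a mean and a swing, and either could affect behavior. We therefore use adult replacement and require constant, near-native protein at zeitgeber times 0, 6, 12 and 18.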